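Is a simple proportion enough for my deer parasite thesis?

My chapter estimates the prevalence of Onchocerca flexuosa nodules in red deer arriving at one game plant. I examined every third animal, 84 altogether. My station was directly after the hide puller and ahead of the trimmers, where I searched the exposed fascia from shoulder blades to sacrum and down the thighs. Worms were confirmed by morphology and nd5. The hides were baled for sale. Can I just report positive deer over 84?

Yes. Count each deer with at least one confirmed O. flexuosa nodule once, divide by 84, and attach a Wilson or exact binomial 95% interval.

The well-founded worry with this parasite applies to surveys that search only hides. During skinning, O. jakutensis nodules stick to the hide, but O. flexuosa nodules generally remain in the fascia covering the back muscles. Someone working through those bales could thus miss your species altogether. You stood at the carcass and searched that fascia before the trimmers reached it, which is the appropriate tissue for your question. The sale of the hides calls for no adjustment.

Taking every third animal also avoids favouring visibly infected deer, and you confirmed the worms' identity instead of inferring it from their position.

In your methods, state where you stood on the line, which regions you searched and how animals were selected. Present the figure as the prevalence of detected O. flexuosa nodules in red deer handled by that plant, and carry on with the chapter.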